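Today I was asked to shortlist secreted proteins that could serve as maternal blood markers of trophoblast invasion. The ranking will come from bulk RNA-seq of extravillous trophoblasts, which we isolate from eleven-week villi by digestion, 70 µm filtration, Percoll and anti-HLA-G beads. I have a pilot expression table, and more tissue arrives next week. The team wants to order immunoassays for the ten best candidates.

My shortlist could end up tracking the villous surface. Its syncytiotrophoblast breaks into weakly HLA-G-positive, multinucleated fragments that can accompany bead-selected cells despite filtration and Percoll. Their abundant hormone transcripts would rise straight up a ranking of secreted products.

I will treat the pilot as provisional. Next week I will inspect the eluate microscopically with Hoechst, micropipette the small, single-nucleus cells away from the large fragments, and recheck them before lysis. Sequencing both fractions separately will show which candidates the invasive cells really express. The immunoassay order can wait until then.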